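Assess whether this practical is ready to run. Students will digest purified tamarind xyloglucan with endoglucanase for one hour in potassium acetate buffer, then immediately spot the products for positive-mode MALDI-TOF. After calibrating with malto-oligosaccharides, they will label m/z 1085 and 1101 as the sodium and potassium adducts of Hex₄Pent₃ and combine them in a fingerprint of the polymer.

A good answer notes that the labels depend on mass alone. Where another species shares the measured value, it silently adds to the expected one, much as stray viral fragments can raise a count of antiviral RNAs selected only by length. Among free sugars from germinating xylosidase-deficient seeds, an oxidized sodium adduct does this at 1101, and negative-mode LC-MS/MS is used to distinguish it.

The error needs an appreciable pool of oxidized oligosaccharide. These students will instead cut their fragments from purified polymer just before measurement, and hydrolysis creates ordinary, unoxidized reducing ends. Potassium is the reasonable explanation for a 16 Da spacing in such a fresh digest, and the buffer supplies it generously. The practical is ready, and the students should label and combine the peaks as written.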